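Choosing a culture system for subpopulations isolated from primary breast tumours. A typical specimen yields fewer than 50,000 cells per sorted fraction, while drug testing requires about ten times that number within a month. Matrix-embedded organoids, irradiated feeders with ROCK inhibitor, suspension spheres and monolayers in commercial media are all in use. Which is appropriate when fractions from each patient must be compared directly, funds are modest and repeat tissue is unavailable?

Irradiated feeders with ROCK inhibitor are the best fit. Tenfold expansion takes only three to four doublings, and this system offers the best chance of achieving that cheaply from small numbers. Organoids preserve phenotype better but cost more and often grow too slowly. Spheres select against non-stem fractions, while plain monolayers often senesce.

Seed each fraction into one or two wells of a 24-well plate on 3T3-J2 cells irradiated at about 30 Gy, using F medium with 5 to 10 µM Y-27632. Keep feeder batch and handling identical, include an unsorted culture, and freeze a backup at the first split. Remove feeders by differential trypsinisation, then test at matched passage in 384-well plates with growth-rate correction. Pilot the assay without Y-27632, which can alter drug responses.

The main risks are overgrowth by normal epithelium and convergence of the fractions. Before testing, repeat the sorting stain and confirm a tumour-specific mutation or copy-number change, saving original tissue as the reference.

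Choose organoids instead if the tumours are mainly ER-positive and endocrine response matters, since receptor expression is often lost on feeders. Also reconsider the cell requirement: at 500 cells per well, 20,000 cells cover two drugs at five doses in triplicate with controls. That allows your key comparison on fresh cells, even if expansion fails.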